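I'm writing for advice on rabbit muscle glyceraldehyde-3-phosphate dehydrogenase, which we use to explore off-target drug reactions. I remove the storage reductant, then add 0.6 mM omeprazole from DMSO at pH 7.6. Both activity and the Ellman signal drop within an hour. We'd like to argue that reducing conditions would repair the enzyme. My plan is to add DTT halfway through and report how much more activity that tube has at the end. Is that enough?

Falling activity and thiol readings arise as drug progressively occupies cysteines. DTT quenches the drug still in solution, so your tube could finish well ahead without a single enzyme molecule being repaired. That is a real risk here. Acid-activated omeprazole makes reducible disulfides, whereas unacidified drug can make adducts that DTT leaves in place, probably through sulfur bonding to benzimidazole carbon 2.

1. Include an acid-activated drug preparation, returned to pH 7.6, alongside your present one.

2. Collect time courses at several excess concentrations and fit each to A(t) = A₀exp(−kt). Plot k against concentration and take the slope as the second-order rate constant.

3. Replace your endpoint with continued sampling. Introduce DTT into different tubes with approximately 75%, 50% and 20% activity left, keeping a DTT-free tube too. Claim repair only where activity exceeds its value at addition. Failure even in the first tube argues against slowly accumulating damage.

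4. Take thiol readings on either side of a 15-minute treatment with 5 mM DTT. Pellet any precipitate, desalt thoroughly and assay protein again. Using Ellman's reagent in SDS and a 1 cm cuvette, divide ΔA412 by (13,600 × molar monomer concentration). If thiols return with activity, a disulfide is likely. If they return without it, suspect structural damage. If both remain low, suspect an adduct that resists reduction. Mutation can help separate important cysteines from bystanders, although replacing the catalytic one will itself abolish activity.

5. Look for unfolding by circular dichroism and tetramer dissociation by size exclusion. Analyze DTT-treated enzyme by tandem mass spectrometry, calculating shifts for adducts with and without the pyridine portion.

The resistant chemistry is documented too narrowly to assume for your enzyme, and its bond remains a proposal. If nothing recovers, try reduction under denaturing conditions, in case a disulfide is simply inaccessible.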